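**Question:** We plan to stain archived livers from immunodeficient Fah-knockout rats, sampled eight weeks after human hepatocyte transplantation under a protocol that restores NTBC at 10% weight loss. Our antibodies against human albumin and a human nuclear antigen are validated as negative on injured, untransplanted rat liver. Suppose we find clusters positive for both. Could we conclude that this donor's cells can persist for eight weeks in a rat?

**Best answer:** Most readers will ask about cross-reaction with rat tissue, but your validation covers that.

What caught my eye was the rescue criterion, which was developed in another species. Borrowed criteria assume that the new subject behaves like the old one. Rats deprived of the protective drug NTBC deteriorate much faster than mice, and their weight is an unreliable guide to liver damage, so a weight trigger tends to act too late. That is why live rats are cycled by calendar, with seven days at 0.2 mg/L and four at 5 mg/L.

Late rescue may well have reduced the number of animals reaching your archive. However, you are asking only whether persistence is possible, and the loss of other recipients cannot put human cells into a surviving rat's liver. Stain the sections with your usual controls, and if the clusters are there, draw the conclusion you propose.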